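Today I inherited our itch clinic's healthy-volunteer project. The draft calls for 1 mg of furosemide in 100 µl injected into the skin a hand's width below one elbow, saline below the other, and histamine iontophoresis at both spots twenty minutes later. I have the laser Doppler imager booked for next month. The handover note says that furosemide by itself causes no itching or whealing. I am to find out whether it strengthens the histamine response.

Normally I would subtract one arm's flare from the other's and call any excess sensitisation, but that assumes a symptom-free injection leaves perfusion untouched. Saline at this volume can flare over about 3 cm², and my furosemide dose can double that unnoticed. I could get a convincing excess with no change in histamine sensitivity.

So each arm needs a second, well-separated injection that never receives histamine. I will image roughly 25 cm² before injecting, each minute for ten minutes, and again whenever I scan the challenged sites. For area, I will total the adjoining pixels above each site's baseline mean plus two standard deviations and convert to cm².

Then I will take each person's between-arm gap with histamine and remove their gap without it. Similar gaps would leave sensitisation unproven, and even a remainder needs care because flares overlap. Nor would it identify a mechanism, as saline does not match furosemide's alkalinity.

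Not every lab sees the same pattern, so my first booking goes to checking the injections alone.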